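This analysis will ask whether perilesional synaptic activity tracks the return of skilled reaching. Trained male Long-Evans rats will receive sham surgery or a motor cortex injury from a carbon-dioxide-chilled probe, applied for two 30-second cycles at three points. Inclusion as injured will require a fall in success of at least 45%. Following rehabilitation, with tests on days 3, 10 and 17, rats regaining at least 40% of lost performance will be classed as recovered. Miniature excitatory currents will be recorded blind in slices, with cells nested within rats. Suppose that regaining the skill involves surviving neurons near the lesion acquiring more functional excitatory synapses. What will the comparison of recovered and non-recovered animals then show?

A surviving neuron beside the lesion experiences cooling, swelling and loss of inputs, followed by days of reaching practice during which, by assumption, it gains functional synapses. It then undergoes anaesthesia, slicing and an hour or more of incubation. Cutting can make spines retract and regrow, but erasing the group difference would require this remodelling to overwhelm the established connections or affect one group selectively. With matched handling, added noise is likelier. Severed terminals continue releasing vesicles, so under tetrodotoxin the added synapses should still register.

The neuron's history also depends on how far the freezing spread. Rats with smaller lesions might recover more readily and retain more inputs, mimicking synapse gain. To explain the whole result, however, damage would have to differ systematically enough to determine both outcomes. Fixed freezing cycles and the required 45% deficit narrow that variation, while scoring recovery against each rat's own loss partly allows for severity. Some variation will remain, so lesion extent and electrode distance from the border are worth comparing, but nothing given suggests that they will dominate.

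Recovered rats should therefore show a higher frequency of miniature excitatory currents, with shorter intervals between events, than non-recovered rats. Amplitude should change little unless individual synapses also strengthen. Frequency may exceed sham levels, although that depends on how many inputs were first lost. This would show that perilesional synaptic activity tracks recovery, though frequency alone cannot distinguish more synapses from higher release probability or establish causation.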